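A transcript assembly stuffed with duplicate sequences can score near the top under RSEM-EVAL, which mostly follows completeness. Give the same candidates to TransRate, which prefers lean, correct sequences even when they are broken into pieces, and the order nearly flips. You could rerun either program forever without learning how much the answer owed to your yardstick.

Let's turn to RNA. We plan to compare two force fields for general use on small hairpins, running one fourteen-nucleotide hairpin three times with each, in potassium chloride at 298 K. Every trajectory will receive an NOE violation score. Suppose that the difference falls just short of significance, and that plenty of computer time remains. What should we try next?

You'll want more runs. But all of them would share one molecule and one measure, and repetition narrows an interval without testing either choice. Our NOE score is like trusting TransRate alone, with the further handicap of a single specimen. We might reach significance and mistake one hairpin's quirk for a property of RNA.

For folded proteins, variation between molecules can exceed the force-field effect, and metrics often conflict. For RNA, treat that as a suspicion, and test it by seeing whether the gap moves between hairpins by more than the replicate error.

First reanalyse what you have. Merge the equal-length runs into one ensemble before calculating violations, because the experiment averages over conformations. If the worst violations gather on one residue, review its assignment, and make any justified correction for both force fields. Then add diverse hairpins in triplicate, aiming for dozens, and score J-couplings and base pairing as well. Fit mixed-effects models, with force field fixed and hairpin random, and report where the metrics disagree.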